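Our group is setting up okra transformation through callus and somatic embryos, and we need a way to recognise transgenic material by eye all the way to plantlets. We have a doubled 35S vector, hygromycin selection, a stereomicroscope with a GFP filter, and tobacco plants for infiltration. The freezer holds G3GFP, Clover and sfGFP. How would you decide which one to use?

Your marker has to stay visible through several changes of cell identity, whereas the quick ways of choosing one sample only a single cell state. Reporters that tie in such a test can separate later, because brightness in one tissue doesn't always carry into the next. If you chose on tobacco leaves or okra callus, you might adopt one that dims in embryos, and then mistake a working transformation method for a failure.

Cotton, in the same family, gives reason for care. All three of your proteins are bright in tobacco and in cotton callus, but G3GFP turns pale in somatic embryos. Clover and sfGFP stay strong at four months with the same vector and doubled 35S, so general promoter inactivity can't explain it. The actual cause is unknown, and G3GFP has worked in other crops. For okra this is only a suspicion, and none of the three should be considered proven.

Use tobacco just to confirm that each construct works. Then take sfGFP and Clover through regeneration side by side, adding G3GFP only if you have room. Image several independent lines of each as callus, stage-matched embryos and plantlet organs, holding the settings constant and subtracting empty-vector background. If one slips relative to another across lines, suspect that protein. If all dim together, look into the promoter or tissue. Check faint material by PCR and western blot, and adopt whichever variant remains easy to see after differentiation.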